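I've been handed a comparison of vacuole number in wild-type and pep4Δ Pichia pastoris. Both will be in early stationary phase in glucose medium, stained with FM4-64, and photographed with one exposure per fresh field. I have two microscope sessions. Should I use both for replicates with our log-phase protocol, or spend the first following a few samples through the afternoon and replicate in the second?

Bleaching is the obvious objection to following samples for hours, but each field gets only one exposure, so it won't accumulate.

What bothers me is that the first option judges ageing, enzyme-deficient cells by a clock set for young, healthy ones. Under that arrangement, anything merely late is scored as unable, however many replicates I collect. Frog oocytes making the channel polycystin-2 appear to have no channel activity on the usual recording days, although current emerges after about a week.

My late event would be dye reaching the vacuole. If it's still in endosomes, I could count those as extra vacuoles, and if the mutant lags more, I'd have a reproducible but false fragmentation phenotype.

In Saccharomyces, early stationary cells need a chase near three hours where log-phase cells need half an hour. Its pep4Δ and atg15Δ mutants are often still incompletely labelled at three. With no known cause, I can only suspect that Pichia behaves similarly, and the second option will test that.

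In the first session I'll give a five-minute, 2 µM pulse, wash and chase in spent medium, and look at 0.5, 3, 4 and 5 hours. For each strain I'll pick the first time when rims dependably agree with transmitted light. In the second I'll use those chases, offsetting the pulses so that the cultures are equally old when photographed.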